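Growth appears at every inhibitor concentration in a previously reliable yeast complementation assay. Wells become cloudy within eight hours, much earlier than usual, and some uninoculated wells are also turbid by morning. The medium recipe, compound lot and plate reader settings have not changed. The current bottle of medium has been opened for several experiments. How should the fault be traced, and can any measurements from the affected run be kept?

This is almost certainly contamination, and the opened medium is the likeliest source. Turbidity within eight hours suggests bacteria, which would probably ignore your inhibitor. Next I would suspect a shared supplement or water, then reservoirs, tips or the dispenser. A contaminated starter alone would not explain the blanks without carryover.

Look at a cloudy blank, an assay well and the starter at 400×. Bacteria are much smaller than budding yeast, while compound precipitate appears as crystals or amorphous clumps. Then incubate these overnight at your assay temperature:

- Put old and fresh medium in separate sterile tubes. Growth in only the old medium identifies the bottle.
- Add each supplement, water and compound dilution separately to fresh medium.
- Dispense fresh medium into a plate as usual. Growth here with clean tubes points to equipment or handling.
- Streak the starter on YPD and LB, keeping the plates for three days to spot mixed colonies.

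Keep the files as a record, but exclude the whole run from analysis. Clear wells may still be contaminated, and blank subtraction cannot correct for uneven growth. Check the blanks from earlier runs with that bottle too.

Repeat with a colony freshly streaked from frozen stock, new compound dilutions and fresh medium in single-use aliquots. Accept the run if blanks stay clear and your reference IC50 returns to normal.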